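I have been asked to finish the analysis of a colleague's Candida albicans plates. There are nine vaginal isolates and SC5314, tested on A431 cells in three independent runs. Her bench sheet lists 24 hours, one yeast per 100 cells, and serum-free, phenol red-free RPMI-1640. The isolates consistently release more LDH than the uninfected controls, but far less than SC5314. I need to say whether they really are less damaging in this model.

Could the gap be an artifact? I would worry if she had infected in serum-free DMEM, where most vaginal isolates barely filament while the reference still kills cells. But she used RPMI, which supports their hyphae, and their signals repeatedly clear background. Values well below SC5314 are normal there, so I have no reason to redo the infections. I will calculate 100 × (isolate − uninfected)/(SC5314 − uninfected) within each plate, summarize across runs, and report the lower damage as real under these conditions.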